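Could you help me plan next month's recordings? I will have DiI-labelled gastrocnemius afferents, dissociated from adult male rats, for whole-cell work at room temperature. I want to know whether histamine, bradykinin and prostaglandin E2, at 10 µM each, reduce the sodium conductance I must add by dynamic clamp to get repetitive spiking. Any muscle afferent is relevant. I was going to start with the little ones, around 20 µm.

Patch transiently spiking cells above 30 µm instead. Your cocktail lowers their conductance threshold by roughly half to two-thirds, whereas small cells give a third or less, which is easy to miss. Allow for about 40% of the big cells never firing repetitively.

Measure from −65 mV before and during exposure, finding rheobase anew each time. Take the least conductance giving more than three spikes in a 2 s rheobase step, divided by capacitance. Because this can reach zero, keep those cells and analyse baseline minus exposure.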